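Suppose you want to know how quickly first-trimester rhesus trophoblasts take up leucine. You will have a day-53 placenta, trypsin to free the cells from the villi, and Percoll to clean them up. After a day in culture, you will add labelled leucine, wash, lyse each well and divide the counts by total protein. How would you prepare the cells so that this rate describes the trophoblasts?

Many of you would digest briefly, to keep the stroma out. But with this tissue, after the gradient and a day on the dish, stromal cells sit near one percent whether you take early digests or late ones. You gain nothing there by stopping.

And you lose a great deal. Only about four in ten attached cells from the first three rounds have cytokeratin 7 without vimentin. From the next five rounds, more than nine in ten do. Roughly half the early cells have both proteins. Are those trophoblasts too? Possibly, but your lysate would average their uptake with everything else, and a cytokeratin stain alone would never warn you.

So digest eight times at 37 degrees, drawing off the released cells each time. Round one is 0.1% trypsin and round two is 0.2%, ten minutes apiece, held still. The other six are 0.2%, thirty minutes apiece, with agitation. Combine rounds four through eight, run the Percoll, and plate on collagen. Check a spare well for both markers, and give your leucine to that late pool.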